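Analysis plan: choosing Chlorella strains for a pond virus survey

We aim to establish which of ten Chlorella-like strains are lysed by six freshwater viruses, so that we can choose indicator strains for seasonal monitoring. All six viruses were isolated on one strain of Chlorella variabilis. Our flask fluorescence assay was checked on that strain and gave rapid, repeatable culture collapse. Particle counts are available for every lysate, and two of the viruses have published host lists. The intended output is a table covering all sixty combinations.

The flask assay has been checked only on the isolation host. Such a highly susceptible strain tends to lyse however it is tested, whereas less susceptible strains may survive in liquid yet clear in soft agarose. Occasionally lysis appears only in liquid. We will therefore run all sixty combinations in both formats. The evidence comes from Ostreococcus and the cause is unresolved, so we will measure disagreement in our own panel and apply no correction factor.

1. Both formats will share lysates, starter cultures, light and temperature. The two published viruses will be scored afresh, because evolution or procedural differences can change their patterns.

2. Exponentially growing cells will be embedded in medium containing 0.15% agarose and given duplicate 3 µl spots of lysate. On day seven, clearing will be graded as strong, small or turbid, or absent.

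3. Flasks will begin with about 10^6 cells and 10^7 particles per ml. For about fifteen days, we will divide their chlorophyll fluorescence by that of uninfected controls. We will examine entire curves to catch slow declines and regrowth.

4. Particles will be counted in all cultures, and production expressed as ln(final concentration / initial concentration). Increases, which can occur without visible lysis, will be confirmed by titration on the isolation host against a cell-free control.

5. Conflicting pairs will be repeated with a dilution series. Discrete plaques at high dilution will indicate propagation, whereas concentrated lysate might clear cells without replicating.

6. The final table will have separate fields for plate lysis, liquid lysis and virus production. Reproducible conflicts will read "assay-dependent", and double negatives "no detected lysis".

Any strain unable to grow in agarose will receive several doses in liquid, with conclusions limited to liquid. Indicator strains will be chosen from the results for the format the survey will use.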